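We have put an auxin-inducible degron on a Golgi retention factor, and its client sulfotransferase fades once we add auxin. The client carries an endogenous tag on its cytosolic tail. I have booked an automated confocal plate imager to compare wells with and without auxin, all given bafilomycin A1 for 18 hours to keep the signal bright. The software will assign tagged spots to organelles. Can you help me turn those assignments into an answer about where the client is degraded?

Change the treatments before you image. Eighteen hours of bafilomycin may strand the client in the Golgi, apparently by preventing exit, and the software would faithfully report that misleading location. The effect varies, so keep a few such wells to check your line.

1. Cross the presence or absence of auxin with either no inhibitors or 24 hours of E64d, leupeptin and pepstatin A. Omit bafilomycin from these four conditions.
2. Subtract background from untagged cells, then express Golgi and lysosomal intensities separately as fractions of whole-cell intensity.
3. Grow matching dishes for blots, since imaging can miss digested protein. Give them dextran-coated magnetite for 24 hours, followed by a 24-hour chase. Break the cells without detergent, remove nuclei and collect lysosomes magnetically.
4. Check for Golgi and endoplasmic reticulum carryover. Probe for the tail tag, including small membrane stubs, and normalize to LAMP2.

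An auxin-dependent gain in lysosomal client or stubs supports delivery. It may emerge only when the inhibitors slow digestion, and failure to see it does not exclude that route.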